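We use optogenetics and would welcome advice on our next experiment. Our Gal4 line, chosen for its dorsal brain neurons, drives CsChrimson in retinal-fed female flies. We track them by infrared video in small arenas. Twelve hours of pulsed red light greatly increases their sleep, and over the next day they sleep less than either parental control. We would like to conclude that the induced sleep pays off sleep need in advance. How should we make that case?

Most people would first vary the length of stimulation and look for a larger drop after more sleep. However, longer stimulation also drives every other labelled cell for longer. Many brain lines label the ventral nerve cord, and red light reaches it too. The brain could supply the sleep while the cord supplies the drop, so separate them first.

1. Cross the driver to UAS-CsChrimson alone and to a stock that also carries tsh-Gal80, which represses Gal4 in the cord. Prepare driver-only and effector-only controls with and without Gal80.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. Cord signal must vanish while the target stays labelled, or the behaviour will be ambiguous. This approach is unsuitable if the target expresses tsh.
3. Record all genotypes together through baseline, stimulation and at least one full recovery day. Keep the same sex, background lighting, retinal feeding and pulses.
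4. For each phase, calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline), using matching clock hours and controls of the same Gal80 status.
5. Test whether Gal80 changes each effect, for example through the interaction of Gal80 status and experimental versus control genotype on change from baseline. Lost significance alone is insufficient.

If induction remains and the drop disappears, the drop requires tsh-expressing cells, probably in the cord, and should not be called homeostatic. Check that induction is comparable, since less induced sleep could shrink a true rebound. If both remain, homeostasis is possible but unproven. If both disappear, neither belongs to the brain target alone.

To narrow down the brain region, activate drivers that share the off-target expression but lack your target. Use video and arousal tests to confirm that the stillness is sleep. The evidence for this dissociation is narrow and comes from heat activation, so treat it as a hypothesis for your flies.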